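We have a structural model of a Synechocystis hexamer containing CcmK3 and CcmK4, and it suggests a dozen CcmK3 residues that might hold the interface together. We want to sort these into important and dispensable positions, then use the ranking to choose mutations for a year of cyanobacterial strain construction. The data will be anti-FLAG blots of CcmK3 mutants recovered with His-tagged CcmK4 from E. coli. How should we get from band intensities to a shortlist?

Most people would tag both C-termini, make every mutant, and divide each band by the wild-type band. To see why that can misrank the residues, write each measurement as

observed band = S × r + background,

where S is the specific signal from the wild-type parent and r is the fraction a mutant retains at equal bait recovery. Then

r = (mutant band − background) / S.

The uncertainty in r grows as S shrinks. If wild type barely clears background, moderate and severe defects look alike. The parent construct therefore limits the entire shortlist.

Two C-terminal tags make S small for this pair. CcmK4 tagged at that end gives multiple bands, suggesting proteolysis, and its recovery falls in the presence of CcmK3. Same-end tagging also weakens the partner band. Dividing by wild type cannot restore the lost range.

1. Build the parent with N-terminally His-tagged CcmK4 and C-terminally FLAG-tagged CcmK3. Exchanging the tags while keeping those termini also works, but recovers less protein.
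2. Give each gene its own T7 promoter and terminator. Grow at 37°C and induce with 0.2 mM IPTG for three to four hours.
3. Before mutagenesis, compare the parent with co-expressed His-tagged and FLAG-tagged CcmK4. Look for abundant, intact bait and a clear partner band below that control. The size of the improvement is not established, so if your band is faint, compare all four tag-position combinations.
4. Make the mutants in the validated parent, and process them beside wild type using unsaturated exposures.
5. Check CcmK3 expression and bait recovery for each. Compare background-subtracted FLAG per unit of bait, and set aside samples lacking bait, because aggregation can empty an eluate without showing that the interface is incompatible.
6. Group the mutants into broad classes, and shortlist those that repeatedly lose partner while retaining bait.

This ranks association in E. coli. Whether the same residues matter in native shells remains for your strains to test.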